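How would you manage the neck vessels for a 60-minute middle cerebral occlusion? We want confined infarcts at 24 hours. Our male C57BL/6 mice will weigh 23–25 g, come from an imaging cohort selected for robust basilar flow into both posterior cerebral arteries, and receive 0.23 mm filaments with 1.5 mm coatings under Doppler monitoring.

People often fret about filament fit, but your diameter suits that weight range.

Shutting a shared supply is the subtler issue, because everything dependent on it suffers along with the target. In this strain, common carotid closure can starve the posterior cerebral artery and roughly double the lesion, which is the reason for leaving it open and tying the pterygopalatine. Labs' findings are mixed, so people should check their own animals.

Your imaging is that check. The problem requires a posterior artery without basilar supply, and every mouse of yours has that supply. Close the common carotid as usual, advance the filament until flow falls sharply, and secure it. After an hour, withdraw it and reopen the carotid.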